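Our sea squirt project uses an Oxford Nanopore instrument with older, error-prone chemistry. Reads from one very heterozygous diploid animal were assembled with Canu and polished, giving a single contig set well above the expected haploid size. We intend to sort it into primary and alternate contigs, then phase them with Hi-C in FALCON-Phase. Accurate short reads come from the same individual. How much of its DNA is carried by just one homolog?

Canu builds separate contigs where homologs diverge, and an alternate contig can end inside an insertion that its partner lacks. Picture it as three pieces: an unmatched left end a, an aligned span m, and an unmatched right end b. Its length is L = a + m + b.

By default, FALCON-Phase passes only m to mincing, whichever instrument produced the reads. The fraction lost is (a + b)/L, and chaining cannot recover it because no matches lie farther out. Structurally different haplotypes can lose a few percent of their combined assembly this way. Since those ends are part of the quantity sought, placement must carry all of L.

1. Establish what is already absent with Merqury. If many short-read k-mers at half the homozygous depth are missing, you may assemble their reads with SPAdes and add contigs of at least 500 bp and 10× coverage, at the cost of fragmentation and duplication.
2. Separate primaries from haplotigs with purge_dups, choosing cutoffs from the depth histogram. Repurge the haplotigs, name them for their primaries, and note length and completeness.
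3. In the script that turns alignment coordinates into placements, set every placed haplotig's start to 0 and end to L. Leave the primary coordinates alone. This step matters most.
4. Place and mince again. Minced length plus unplaced haplotigs should nearly equal the input. Then map the Hi-C data and phase.
5. Write pseudohaplotypes for scaffolding and annotation, and unzip-style output for comparison. Align the latter's haplotigs to the phased primary, since pseudohaplotypes duplicate primary sequence wherever no alternate exists.
6. Rerun Merqury across both phases, expecting little growth in the missing heterozygous peak. Examine each phase for duplicated k-mers and BUSCO genes, and test absences against depth and spanning reads.

The edit rests on little evidence and does not guarantee where an end belongs. Mince once without it to see whether your data need it.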